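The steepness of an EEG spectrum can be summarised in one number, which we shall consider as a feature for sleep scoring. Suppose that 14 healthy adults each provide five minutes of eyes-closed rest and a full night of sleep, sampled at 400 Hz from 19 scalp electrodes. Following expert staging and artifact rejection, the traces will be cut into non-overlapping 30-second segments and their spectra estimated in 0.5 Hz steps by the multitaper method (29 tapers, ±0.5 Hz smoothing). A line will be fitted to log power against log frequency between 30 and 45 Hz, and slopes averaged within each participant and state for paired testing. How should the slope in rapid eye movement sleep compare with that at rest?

Your signal starts as cortical activity plus some cranial muscle activity. In REM, the cortical background tends to fall more steeply across this band. The relatively flat muscle contribution, some of which survives artifact rejection during rest, also recedes with atonia. Both changes steepen the slope. Their mixture would complicate a claim about cortical mechanisms, but both are useful for scoring sleep.

Could segmentation then distort the difference? Thirty seconds with ±0.5 Hz smoothing gives a time–bandwidth product of 15, for which 29 tapers is the standard number. Power is redistributed over only about 1 Hz of a 15 Hz fitting range, far too little to bend a smooth spectrum appreciably. Taking logarithms adds a small, nearly uniform bias that affects the intercept. Rest supplies at most ten segments, so its mean is noisier than the REM mean, but is not systematically shifted by that.

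You should find a steeper, more negative slope in REM than at eyes-closed rest in most participants, giving a negative paired REM-minus-rest difference. Your segment length and tapers are suitable for showing it.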